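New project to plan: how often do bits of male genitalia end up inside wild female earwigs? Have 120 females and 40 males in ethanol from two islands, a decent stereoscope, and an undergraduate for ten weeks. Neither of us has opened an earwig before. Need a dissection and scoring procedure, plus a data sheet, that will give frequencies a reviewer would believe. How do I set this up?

Spend the first two weeks on a pilot, then fix the protocol and score the females blind to island, in random order. Confirm the species, read Kamimura's work on earwig genital breakage, and practise on spare specimens. Open males first to learn what the virga, the sclerotized intromittent tube, looks like. Lift the penultimate sternite, withdraw the genitalia, and record virga number, length and tip condition.

For females, inspect and photograph the terminalia before extending, brushing or flushing them, since handling could dislodge loose pieces and lower your count. Soften the abdomen in water, cut along the sides and lift the posterior sternites. Remove the spermatheca, duct and genital chamber together. Photograph them, note any sperm, then clear in 10% KOH at room temperature, checking hourly. Rinse, examine in glycerin and rephotograph, borrowing a compound microscope for 100 to 400 times magnification. Use separate tools for each sex and a clean dish for each specimen, saving anything that falls out to compare with the males.

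Score present, absent, uncertain or unscorable. Require positives to match male structure and be photographed inside the tract, because the spermathecal duct can mimic a virga. Score matching pieces found only in the dish as uncertain. Independently rescore all positives and uncertains, mixed with a quarter of the negatives.

Give each female a row with code, species, island, site, date, pronotum width, dissector, tract completeness, sperm, score, fragment count, position and length, dislodged material, photo numbers, second score and vial.

Report island frequencies with Wilson 95% intervals, counting uncertains both ways. With 60 per island, only large differences will show, and zero finds still allows about 6%.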